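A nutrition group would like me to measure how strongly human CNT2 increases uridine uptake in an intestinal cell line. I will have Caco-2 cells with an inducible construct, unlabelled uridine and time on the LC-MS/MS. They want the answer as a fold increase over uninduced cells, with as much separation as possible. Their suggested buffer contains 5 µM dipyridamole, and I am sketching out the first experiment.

A quick run in that buffer alone could understate the separation available, and strong induced peaks would give me no warning. I know this happens with inducible human CNT3 in 293 cells, where 5 µM dipyridamole raises the unlabelled uridine signal about twofold after induction but nearly fourfold without it. The ratio halves. In that system, 50 nM nitrobenzylthioinosine (NBMPR) gives a wide ratio, and leaving out the inhibitor nearly matches it.

The effect isn't established for CNT2 or Caco-2 cells, so I need a direct check. I will plate induced and uninduced cells together and give replicates dipyridamole, NBMPR or no inhibitor, all at my intended uridine concentration and incubation time. For each culture, I will divide the signal with inhibitor by the signal without it. If the uninduced cells rise by the greater factor, beyond replicate variation, that inhibitor is hurting my ratio.

The nutrition group will get their measurement in whichever of the three buffers gives the largest induced/uninduced ratio.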